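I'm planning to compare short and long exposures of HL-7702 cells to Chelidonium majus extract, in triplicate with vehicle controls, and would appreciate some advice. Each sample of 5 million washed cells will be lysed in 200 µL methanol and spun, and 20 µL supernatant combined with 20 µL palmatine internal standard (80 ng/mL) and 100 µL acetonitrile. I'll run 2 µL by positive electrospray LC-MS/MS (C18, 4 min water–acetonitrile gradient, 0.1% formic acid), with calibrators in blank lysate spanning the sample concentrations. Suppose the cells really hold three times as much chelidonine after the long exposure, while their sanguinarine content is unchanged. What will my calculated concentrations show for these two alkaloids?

Your method identifies each alkaloid by its retention time and mass transition, divides its peak area by that of palmatine, and converts the ratio to a concentration using that alkaloid's own calibration curve. Palmatine corrects for injection differences and general drift, while the separate curves account for chelidonine and sanguinarine giving different responses.

On a 4 min gradient, cell components such as phospholipids could coelute and change ionisation, and palmatine wouldn't necessarily be affected to the same degree. To distort your comparison, though, that effect would have to differ substantially between the short and long exposures. Both contain the same number of the same cells, extracted identically, and your calibrators contain that lysate too. If the matrix suppressed chelidonine by 30%, for example, it would do so in the standards and both sets of samples, and the loss would cancel. The load is also modest, since after the sevenfold dilution each injection carries extract from only about 7,000 cells. Exposure-related changes in that background are very unlikely to hide or create a threefold difference.

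Your calculated chelidonine concentration should be about three times higher after the long exposure, and sanguinarine should be the same at both times, within replicate scatter. Vehicle controls should show essentially none of either. With calibrators expressed as concentrations in the original lysate, multiply ng/mL by 0.2 mL and divide by five to report ng per million cells.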